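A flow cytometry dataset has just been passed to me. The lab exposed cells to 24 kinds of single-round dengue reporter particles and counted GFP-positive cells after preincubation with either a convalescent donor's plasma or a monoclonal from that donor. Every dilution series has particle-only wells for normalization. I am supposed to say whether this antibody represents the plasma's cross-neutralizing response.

First I must see whether the green fraction stops falling while half or more of the infection remains. If several series do that, I will use absolute IC20 across the panel. Counting cells does not rescue IC50: a persistent unblocked fraction would make an active antibody look unrelated to the plasma.

After converting counts to percent inhibition, I will fit T/[1 + (m/c)^h], with concentration c, midpoint m, slope h and a floating ceiling T. IC20 is m × [20/(T − 20)]^(1/h). Positives need T above 20 and replicated, dose-dependent inhibition reaching 20% within my titration.

Support for this cutoff is limited and comes from HIV work, so I must test it on our cytometer. Identically titrated irrelevant antibody should never cross, nor should weak antibodies appear broad. Only control scatter justifies raising it.

Then I will look for shared positives and a strongly negative Spearman correlation with plasma ID50, tying resistant particles as weakest. That would suggest a common specificity, pending epitope confirmation, without showing that this antibody protects or supplies the plasma titer.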